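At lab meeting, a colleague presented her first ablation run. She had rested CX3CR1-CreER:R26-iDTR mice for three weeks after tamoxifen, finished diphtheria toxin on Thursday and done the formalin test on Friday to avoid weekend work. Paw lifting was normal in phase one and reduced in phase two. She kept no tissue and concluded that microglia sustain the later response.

Friday's session probably confounded two cell losses. Despite the three-week rest, the toxin also kills dorsal root ganglion macrophages, which can promote pain. She should repeat the experiment with dosing ending on Tuesday and formalin on Friday. At three days, ganglion macrophage numbers should have rebounded while spinal microglia remain largely absent. Her phase pattern cannot demonstrate specificity, because macrophage depletion can mimic it, and evidence for the timing is slim. She must therefore stain the tested animals' spinal cord, ganglia and paw skin, confirming that only the cord is depleted relative to controls.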